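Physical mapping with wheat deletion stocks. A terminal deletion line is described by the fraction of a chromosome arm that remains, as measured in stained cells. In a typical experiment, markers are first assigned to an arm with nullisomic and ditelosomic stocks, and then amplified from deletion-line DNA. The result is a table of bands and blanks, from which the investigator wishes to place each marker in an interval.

Reading a band as proximal assumes that the deleted segment has left the genome entirely. Cytology does not establish this, and any surviving piece will amplify. Replicates and arm controls will not expose the error.

Before assigning bins, score several independent deletions, including several known distal markers spread along the arm. Order the lines by breakpoint and check that a marker missing from one line is missing from all lines retaining less. When a line reproducibly fails for several markers, abandon its boundary and check its records for other aberrations.

Line 1AL6 (4511-18) illustrates the failure. It nominally breaks at 0.56, yet retains some markers missing from 1AL3, which breaks at 0.61. Use 1AL3 and 1AL1 (0.17) instead. Bands in both indicate centromere–0.17, a band in 1AL3 alone indicates 0.17–0.61, and two blanks indicate 0.61–1.00. Confirm broad agreement with linkage or synteny.

With 1AL6 alone, absence supports a distal position, but presence leaves the bin unresolved. Evidence on this stock is limited and the mechanism unconfirmed, so test your own seed lot beside 1AL3.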